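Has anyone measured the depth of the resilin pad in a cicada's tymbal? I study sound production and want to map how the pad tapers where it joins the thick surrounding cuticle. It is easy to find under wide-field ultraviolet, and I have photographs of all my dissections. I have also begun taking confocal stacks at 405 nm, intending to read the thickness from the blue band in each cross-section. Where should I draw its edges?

I wouldn't draw them from that band. Chitinous cuticle also shines blue at 405 nm, so the pad could look thicker than it is. Try an overnight Acridine Orange stain (0.01 mg/ml in PBS plus 1% Triton X-100). Trace the pad in 520–580 nm emission under 488 nm excitation, and keep the 405 nm laser, with 410–465 nm detection, for the cuticle around it. This nonspecific dye was validated visually in froghoppers and planthoppers, so first confirm on one tymbal that the stained area agrees with your ultraviolet photograph.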